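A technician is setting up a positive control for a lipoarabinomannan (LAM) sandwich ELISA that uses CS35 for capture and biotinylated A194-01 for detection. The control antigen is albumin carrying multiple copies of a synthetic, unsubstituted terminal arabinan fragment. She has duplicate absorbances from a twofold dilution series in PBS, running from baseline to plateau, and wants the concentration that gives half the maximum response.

Signal depends on accessible termini, whose concentration equals total termini multiplied by (1 − m), where m is the masked fraction. In culture-derived LAM, succinate and other esters probably make m substantial, which would explain why mild alkali improves this sandwich. Here the glycan is synthetic and unsubstituted, so ester masking is zero and base has nothing to uncover.

Use the existing readings. Fit y = bottom + (top − bottom)/[1 + (EC50/c)^h], where y is absorbance, c is concentration and h is slope. Prepare the untreated control at the fitted EC50.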